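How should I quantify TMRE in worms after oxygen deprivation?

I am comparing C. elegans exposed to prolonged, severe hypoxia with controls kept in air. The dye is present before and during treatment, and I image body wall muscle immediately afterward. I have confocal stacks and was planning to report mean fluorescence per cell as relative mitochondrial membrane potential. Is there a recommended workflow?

Remove the bright puncta from your mitochondrial mask before measuring intensity, and report them as a separate result. Severe hypoxia causes mitochondrial proteins to aggregate, including in wild-type animals, and TMRE labels the aggregates along with polarized mitochondria. A cell mean combines both, so a real loss of potential can appear as no change or even a gain.

1. Use unsaturated stacks that resolve spots within mitochondria. Ten slices over a 23 µm field with a 63× objective is a workable setup.
2. Subtract a constant background obtained from matched unstained worms. Measure on single in-focus slices, and use maximum projections only for counting.
3. Make a permissive mitochondrial mask, preferably from a marker that does not depend on potential. A high TMRE threshold would keep aggregates and lose depolarized mitochondria.
4. Detect compact spots that outshine the adjacent mitochondrion. Adjust size, roundness and local contrast to match blinded hand annotations, then apply identical settings to both groups.
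5. Expand each spot by roughly one optical resolution width and delete that area from the mask.
6. Take each worm's median over the remaining pixels, which limits the influence of missed spots, and normalize it to air controls from the same day.
7. Give puncta per field and the fraction of area excluded alongside that value.

View the overlays, where controls should lose very little area. The size of the bias has not been established, so calculate your group difference with and without exclusion and over several detector settings. Polarized fragments can pass for aggregates, which makes it worth testing the detector in an aggregate reporter strain. Finally, verify that FCCP abolishes the retained signal, and record whether the puncta survive it. It is not known what TMRE binds in them or whether that staining requires potential.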